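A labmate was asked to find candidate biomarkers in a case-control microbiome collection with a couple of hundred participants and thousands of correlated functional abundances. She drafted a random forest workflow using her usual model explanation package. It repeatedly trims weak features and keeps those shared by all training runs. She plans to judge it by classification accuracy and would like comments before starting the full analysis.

Use Gini importance averaged over about 20 forests, and judge each round by list size as well as accuracy. The draft's package computes SHAP values, which tend to give less repeatable selections in this kind of workflow. Because a feature must pass in every run, that difference can decide whether any shortlist remains. Accuracy can be similar either way and will give no warning.

The revised workflow should run as follows.

1. Divide the participants into training and test sets ten times.
2. Within each training set, build 20 forests, giving each its own seed and held-out validation subset.
3. Take the mean of their normalized `feature_importances_` vectors. These total each feature's sample-weighted reductions in the impurity 2p(1−p), with p the proportion of cases at a node.
4. Order the means from high to low, draw a line from first to last, and keep features above the point lying farthest below it. Do not fix the count, since anything from about ten to a thousand may be appropriate.
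5. Retrain on what remains for up to five rounds, saving the lists and median AUC each time. Expect the largest cut in round one.
6. For every round, list the features chosen in all ten splits, in eight or more, and in any.
7. Begin with the round whose median AUC is highest, and revisit earlier ones if its list is very short. When cases are easy to recognize, a few features carry the classifier while other informative ones are thrown away.

She should verify that the unanimous list plateaus as splits are added and that test AUC is not appreciably below the full model's. A weak classifier's list deserves little trust. Selection inflates validation AUC, and choosing a round by test AUC makes that optimistic too, so independent confirmation is needed.

Results elsewhere are mixed, so she should run SHAP on identical splits and compare selection frequencies. Greater reproducibility does not establish truer biomarkers, and the advice may fail if she adds categorical predictors, because Gini favors features with many distinct values.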